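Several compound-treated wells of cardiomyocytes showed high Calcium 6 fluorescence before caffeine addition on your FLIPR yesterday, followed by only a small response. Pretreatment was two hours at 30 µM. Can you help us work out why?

My best bet is that the compound raised resting calcium and partly emptied the sarcoplasmic reticulum (SR) during pretreatment, leaving little for caffeine to release. Ryanodine receptor leak or SERCA inhibition could do this, as could general toxicity after two hours at 30 µM. The other main possibility is that the compound fluoresces or increases dye loading, which inflates the baseline and can shrink ΔF/F0.

Start with yesterday's raw counts, with baseline correction turned off. A normal absolute rise on top of a high baseline suggests added background, whereas a smaller rise suggests depleted stores or injured cells. Flat peaks at the camera's limit mean you need less gain or exposure. If only some replicates were affected, check the plate map for edge effects or a dispensing pattern, and look for precipitate.

On the next plate, run 1, 3, 10 and 30 µM for both 15 minutes and two hours, with matched DMSO, ideally 0.1 to 0.3%, and the same dye loading time throughout. Include 1 µM thapsigargin as a depleted-store control, and treated cells without dye to reveal compound fluorescence. Record 30 seconds of baseline, add caffeine to 10 mM, and finish with 5 to 10 µM ionomycin in calcium-containing buffer. A large further rise rules out saturation. Check parallel wells for rounding, detachment and ATP content, since injured cells can be bright well before they die.

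If viability falls, use a lower dose or shorter exposure. If the cells are healthy, add the compound while recording in calcium-free buffer, keeping the time without calcium brief and matched to vehicle. A rise followed by a smaller caffeine response supports SR depletion, while a rise seen only with external calcium points to influx.

If the compound itself fluoresces, subtract the signal from matching dye-free wells or use a red indicator with suitable optics. Should the result remain unclear, ratiometric Fura-2 imaging on a microscope will show whether resting calcium is really elevated.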